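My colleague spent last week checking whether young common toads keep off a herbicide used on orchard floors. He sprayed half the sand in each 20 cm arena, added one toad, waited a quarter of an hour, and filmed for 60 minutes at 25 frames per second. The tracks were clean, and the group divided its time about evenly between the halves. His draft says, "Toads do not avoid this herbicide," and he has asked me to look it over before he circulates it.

A toad's first hour in an arena can be a poor sample of its day. Some individuals sit wherever they were placed, and a preference expressed through resting sites may take hours to appear. An even split at the start is compatible with strong avoidance over 24 hours, despite the acclimatization period. Thousands of frames of a motionless toad add almost nothing, and a confidence interval from these tracks cannot rule out a large response later.

I would replace his sentence with, "No avoidance was detected during 60 minutes, which was too short to establish whether the herbicide is avoided." I would then ask for a repeat as follows.

1. Film for about 24 hours, using infrared illumination overnight. This is the change that matters most. Individuals differ widely, so aim for more than 16 toads.
2. If the workload is too great, score a frame every 15 to 60 minutes throughout. The mean should barely change, though marginal effects become harder to detect.
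3. Discard positions in a 2.5 cm strip along the border. For each toad, compute 100 × treated time / (treated time + clean time).
4. Test those percentages against 50% with a Wilcoxon signed-rank test. If other herbicides are added, control the false discovery rate across them.
5. Verify that the animals entered both halves. Graph occupancy by hour and cumulatively, and run longer if it has not leveled off.
6. Where full tracks exist, divide distance on each half by time on that half. A higher rate on the herbicide would be consistent with unwillingness to settle, but would not be separate proof.

Support for this schedule is limited to one species on freshly sprayed sand, and it does not distinguish elapsed time from time of day. His own graphs should decide whether a day is enough. Whatever he finds, an arena cannot show that toads are protected in an orchard.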